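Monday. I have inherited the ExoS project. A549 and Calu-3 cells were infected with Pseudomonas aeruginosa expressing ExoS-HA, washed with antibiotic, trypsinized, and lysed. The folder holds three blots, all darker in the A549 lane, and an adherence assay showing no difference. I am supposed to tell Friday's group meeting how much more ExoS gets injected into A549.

ExoS from internalized bacteria survives trypsin just as injected ExoS does. Pseudomonas mostly stays outside, but A549 could take up severalfold more despite matching adherence. Plating whole lysates would hide that.

I need slides infected exactly like the blots. I'll label bacteria before permeabilizing, relabel in another color afterward, and count second-color-only bacteria as internal and the rest as external. Then I'll compare A549/Calu-3 ratios for both per-cell counts and ExoS. If ExoS tracks the internal count, I'll report more ExoS accompanying more uptake, although that won't exclude extra injection too.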